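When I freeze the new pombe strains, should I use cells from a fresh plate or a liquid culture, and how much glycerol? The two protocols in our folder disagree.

Either works, which is probably why the protocols disagree. I'd use a fresh plate and freeze in YES with 25% final glycerol, since that is the least work for a batch of strains. Anything from about 15 to 30% is fine, but check whether each protocol quotes the stock or the final concentration.

- From a plate, patch a verified single colony onto YES and grow it for two to three days at 30°C. Scrape a generous loopful into 1 ml of YES with 25% glycerol in a cryovial and vortex.
- From liquid, grow to late log or early stationary phase and mix 0.5 ml with 0.5 ml of sterile 50% glycerol. This is handy if you already have cultures growing for DNA preps.

Put the vials straight into the -80°C freezer while the cells are still suspended. There is no need to snap freeze. Grow temperature-sensitive strains at 25°C, keep plasmid strains under selection, and freeze h90 strains or diploids from young growth before they sporulate.

Freeze two independent isolates of each new strain, ideally with copies in a second freezer. To revive one, scrape a little from the frozen surface onto YES without thawing the vial, and expect colonies in three to four days. Keep the original plates until a test streak has grown and the markers check out.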